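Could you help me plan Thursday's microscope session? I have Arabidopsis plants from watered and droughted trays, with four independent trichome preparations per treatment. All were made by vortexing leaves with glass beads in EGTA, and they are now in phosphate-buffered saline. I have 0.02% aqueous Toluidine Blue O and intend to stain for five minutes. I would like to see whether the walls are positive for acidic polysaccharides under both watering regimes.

Your five-minute schedule is suitable. I would ask for an hour if any cells had been released by gentle stirring, because those stay pale at first, probably owing to slow dye entry through intact walls. Every one of your preparations went through bead vortexing, which yields trichomes that stain promptly.

Start by coding the eight tubes so that you score them blind. Resuspend each, take 20 µL with a cut pipette tip and mix it with 20 µL of your stock, giving 0.01% dye. Stagger the starts so that every sample gets the same five minutes. Rinse briefly if the background is distracting, then mount in buffer.

Under bright field, count pinkish purple cells as positive and keep separate columns for faint and clear ones. Divide positives by the total for each preparation, treating the four preparations as your replicates. Stain a spare aliquot of each with Ruthenium Red as a second check for pectin.

If both treatments color well, report that both contain acidic wall polysaccharides. Any claim that drought changes the amount would need a chemical measurement.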